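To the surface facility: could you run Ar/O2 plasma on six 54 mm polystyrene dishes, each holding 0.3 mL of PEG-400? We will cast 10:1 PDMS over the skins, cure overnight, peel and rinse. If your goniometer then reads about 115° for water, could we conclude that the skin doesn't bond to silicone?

No such conclusion is safe until we know what holds the skin up while you pour. A fragile, wrinkled film can probably bear a load when its troughs touch solid ground, but breaks and sinks when they hang in liquid.

Your troughs would reach down 20–50 μm into about 130 μm of PEG. The silicone might never meet an intact skin, and you would blame adhesion without having tested it.

This transfer needs PEG only 20–30 μm deep, and gives bare silicone above roughly 50 μm. Let us plasma-activate and weigh the empty dishes, flood each with about 2.3 g, and drain them under vacuum for an hour, facing downward at 35°. We will reweigh them, adjust the draining until 50–78 mg remains, and send you only dishes whose skins come out matte and closed.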